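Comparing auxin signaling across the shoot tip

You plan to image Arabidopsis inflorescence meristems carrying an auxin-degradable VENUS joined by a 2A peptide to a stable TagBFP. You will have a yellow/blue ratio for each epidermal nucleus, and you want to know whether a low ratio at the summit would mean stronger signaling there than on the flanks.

Possible cause: A degron-free VENUS-2A-TagBFP reporter also reads low at this meristem's center, for unknown reasons. Your sensor may or may not share that dip, so a low ratio alone cannot settle the question.

Action: Build a degron-free control with the same promoter, fluorophores and linker, with both proteins nuclear. Image and process both lines identically, align meristems on their centers, divide each image's ratios by their mean, and compare the maps. Where the control is flat, read the sensor directly. Where it dips, get independent evidence before reporting strong signaling.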